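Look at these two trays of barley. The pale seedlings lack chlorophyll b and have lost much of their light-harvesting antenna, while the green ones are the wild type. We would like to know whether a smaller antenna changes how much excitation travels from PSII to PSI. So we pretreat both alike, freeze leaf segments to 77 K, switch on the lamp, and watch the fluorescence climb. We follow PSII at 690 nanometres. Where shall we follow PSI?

You might say as far red as possible. But PSII's tail outlives the PSI band and counterfeits transfer. Ordinary leaves are cleanest around 750 nanometres, and mutants need checking.

So, for each genotype, first measure Fv/Fm, called R, at 690 and from 730 to 780. Follow PSI in the valley of that curve. Then use the Fm spectrum to express the leftover PSII share as γ = (a + bλ)/Fm(λ). Adjust a, b and PSI's own ratio, RI, until γR690 + (1 − γ)RI matches your valley. Only then compare the spillover fractions, (R/R690 − γ)/(1 − γ).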